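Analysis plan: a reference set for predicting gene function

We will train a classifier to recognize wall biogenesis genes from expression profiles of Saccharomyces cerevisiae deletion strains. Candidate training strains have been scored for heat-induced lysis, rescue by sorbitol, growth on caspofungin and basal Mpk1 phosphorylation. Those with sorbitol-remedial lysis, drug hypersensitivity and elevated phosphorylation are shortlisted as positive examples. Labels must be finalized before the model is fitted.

Wall stress depends on internal pressure as well as wall strength. A strain that accumulates glycerol can meet every shortlist criterion while having a fortified wall, and labeling it positive would teach the classifier the wrong process. Each candidate will therefore need three further results.

Digestibility will be scored as A600(t)/A600(0) for washed log-phase cells in water, starting near 0.7, with 150 µg/ml Zymolyase 20T. Wild-type and enzyme-free samples will run alongside. Intracellular glycerol will be measured without stress and divided by culture density, with fps1Δ serving as the positive control. Glycerol dependence will be assessed by rescoring the original phenotypes after combined deletion of GPD1 and GPD2.

The wall label will require accelerated digestion, normal glycerol and persistent phenotypes. Delayed digestion, elevated glycerol and suppression will earn a glycerol homeostasis label. Discordant or untested strains will be withheld from training, although this may exclude true wall mutants made resistant by remodeling. Because the frequency of pressure-driven cases is unknown, no assumed error rate will substitute for testing.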